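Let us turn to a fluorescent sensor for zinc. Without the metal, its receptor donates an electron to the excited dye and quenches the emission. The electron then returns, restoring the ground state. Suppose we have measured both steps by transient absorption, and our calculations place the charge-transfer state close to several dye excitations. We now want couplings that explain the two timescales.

You might trust two-state fragment charge difference for the return step because the gap is huge. But that gap multiplies errors from state mixing. Even a fairly pure state's return coupling can be exaggerated thirty- to a hundredfold, while forward couplings move within about threefold either way.

So diagonalize the donor-minus-acceptor charge matrix for the ground and all low-lying states together. Sort the eigenvectors into neutral, near zero, and charge-transfer, near ±2. Transform your Hamiltonian, rediagonalize each block, and read couplings across blocks. Experience elsewhere is mixed, so add states until convergence and check your measured timescales.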